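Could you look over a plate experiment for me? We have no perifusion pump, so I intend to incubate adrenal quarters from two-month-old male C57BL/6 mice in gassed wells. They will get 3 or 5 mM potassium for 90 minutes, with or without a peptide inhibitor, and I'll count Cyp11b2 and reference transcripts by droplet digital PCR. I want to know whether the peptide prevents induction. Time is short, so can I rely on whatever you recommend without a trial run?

Switch to females, and keep the trial run. Under perifusion, your stimulus roughly doubles Cyp11b2 mRNA in female fragments and gives no detectable induction in male fragments. More precise counting won't help if there is no rise to inhibit.

You can adopt the control design and arithmetic as they stand. Put one adrenal from each mouse at 5 mM and the opposite adrenal at 3 mM. Divide Cyp11b2 copies by reference copies for each, then divide the stimulated ratio by the control ratio. You can also rely on females as the best-supported starting choice.

What you cannot assume is that tissue in still medium behaves as it does under flow. Run those pairs without peptide first, a check I would ask for even with a pump. Score any males separately, and troubleshoot the incubation if nothing responds.

When females show induction in your wells, add the peptide from 60 minutes before stimulation onward. Go ahead with a vehicle group and a group given 10 nM tacrolimus, which abolishes induction in perifused tissue.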